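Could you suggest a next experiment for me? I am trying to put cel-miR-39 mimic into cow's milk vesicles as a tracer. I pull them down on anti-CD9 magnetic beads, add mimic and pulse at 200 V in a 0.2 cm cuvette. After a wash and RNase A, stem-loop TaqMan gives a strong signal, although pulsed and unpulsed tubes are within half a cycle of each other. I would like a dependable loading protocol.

Much of that signal may be mimic stuck to your beads. It partly withstands RNase A and appears in both tubes, drowning out loading. More enzyme helps little and extra washes cost vesicles, so prevent the sticking.

Suspend the washed beads in half your final volume of electroporation buffer. Add poly(A) carrier RNA to 25 µg/mL and wait 5 minutes at room temperature. This is the change that matters most. Only then add the remaining buffer and mimic to 10 ng/µL.

Your present setting gives 1 kV/cm. Run 0, 200 and 600 V, since 3 kV/cm may load more. Keep pulses short and check buffer alone for arcing. Transfer promptly into 5 mM EDTA and leave on ice for 45 minutes. Wash once with 200 µg/mL RNase A in Tris-EDTA, then rotate in fresh enzyme solution for 20 minutes at room temperature.

These conditions may need adjusting for milk. Look for a lower unpulsed signal with blocking, and for enrichment that climbs with voltage. Finally, check that detergent plus nuclease destroys the signal, because pulsing can produce resistant aggregates.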